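Dye can begin leaking through a sheet of gut cells exposed to yeast while its electrical resistance, normally a sign of tight sealing, is still raised. Harmless yeast raise resistance too, possibly because settled cells obstruct the current, so the reading can hide damage.

Shoots with doubled chromosomes can grow from stem pieces shaken in medium with solvent but no doubling drug. Handling stress may be responsible. Without a control handled identically, all such shoots are counted as the drug's successes.

The mechanisms differ, but in each case applying an agent generates some of the signal attributed to its specific action.

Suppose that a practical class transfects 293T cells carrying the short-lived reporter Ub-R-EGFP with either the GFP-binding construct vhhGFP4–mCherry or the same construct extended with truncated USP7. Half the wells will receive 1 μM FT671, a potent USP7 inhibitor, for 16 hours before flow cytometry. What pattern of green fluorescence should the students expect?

The constructs differ in both an activity and a mass of attached protein, and either could move the reading.

| Signal | Usual interpretation | Accompanying burden |
|---|---|---|
| Resistance | Junctions are tight | Yeast on the layer |
| Doubled shoots | The drug worked | Solvent and shaking |
| EGFP | USP7 is removing ubiquitin | Fusion bound to the reporter |

FT671 leaves the burden in place, so any fluorescence that it supports will persist, and students may decide that the inhibitor has failed.

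In this particular system, that is nearly all the fluorescence. Expect partial stabilization with nanobody alone, more with USP7, and little response to drug. Even dead USP7 rescues almost fully when bound so tightly, possibly by sheltering the reporter.

A plant breeder can subtract the background, but doing so here leaves almost no signal. Give the class nanobody constructs carrying the weakening mutation R35Q, which cuts nanobody-only stabilization about fiftyfold and active rescue only twofold. Add a dead USP7 version and compare cells at equal mCherry. FT671 should then push the active fusion's signal toward the dead one's.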